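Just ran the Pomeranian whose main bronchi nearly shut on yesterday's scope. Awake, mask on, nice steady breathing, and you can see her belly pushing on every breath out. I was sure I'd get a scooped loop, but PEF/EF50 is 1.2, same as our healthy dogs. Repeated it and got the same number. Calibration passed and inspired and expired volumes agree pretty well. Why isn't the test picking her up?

Most likely the recording has picked her up and the ratio is hiding it. Dogs with severe bronchial collapse can expel most of the breath quickly, probably through that belly push, then trickle out the rest. Peak and mid-volume flow both fall in the fast part, so PEF/EF50 stays normal. The tail can fill most of expiration but moves so little air that it barely shows on a loop.

Start with the files you have, and plot flow against time for five to ten steady breaths. Check the zero and end each expiration at the next sustained inspiration, so noise doesn't cut the tail short. Divide the time spent below 25% of PEF after the peak by total expiratory time (Te). Then plot volume still to be exhaled against time, and express the area under it as a percentage of tidal volume × Te. Constant flow gives 50%, and early emptying gives less.

A median low-flow fraction above 0.14 or an area of 31% or less is suspicious. Those cutoffs are provisional, so compare with healthy dogs of similar size, and check that the tail repeats and isn't a leak or resting pause. A raised ratio of peak expiratory to peak inspiratory flow supports the pattern, while Te/Ti may well be normal.

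If there's no tail, she may not be flow limited at rest, since quiet breathing uses a small fraction of available flow. A low, flat expiration also gives 1.2, so overlay her loops on the healthy ones. It's also possible that the scope overstated her resting collapse, especially if it was seen during coughing, suction or forceful breathing under anaesthesia.

If those look normal, record before and straight after two or three minutes of gentle walking on a harness, provided she's comfortable at rest. If inspiratory flow rises while expiratory flow barely moves despite more pushing, that supports flow limitation. Exclude panting, and stop for distress, coughing fits or any colour change. Filming her flank alongside the trace lets you match effort to flow.

The best tiebreaker is awake fluoroscopy during quiet breathing and a cough, which shows when the main bronchi close. Proving that resistance is raised would take an oesophageal balloon or oscillometry, which is probably more than she needs. Meanwhile, let her signs and the scope guide treatment, since a normal tidal recording doesn't rule out significant bronchomalacia.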